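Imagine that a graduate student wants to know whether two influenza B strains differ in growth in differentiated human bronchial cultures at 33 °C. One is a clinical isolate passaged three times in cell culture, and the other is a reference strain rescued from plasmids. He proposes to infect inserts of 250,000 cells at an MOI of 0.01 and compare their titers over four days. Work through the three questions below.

1. One stock was passaged and the other rescued. Why does that matter?

In human nasal cultures at 37 °C, a passaged influenza A isolate can trail a rescued virus at MOIs of 0.01 and 0.1 but equal it at 0.001. The choice of dose can therefore decide the ranking.

2. Would influenza B in cooler bronchial cultures do likewise, and what would be behind it?

My guess is that some stocks would, which justifies a cheap check. For the cause, I would bet on the preparation, and particularly on defective interfering particles, which infectivity titration misses.

3. What should he do?

He should give three inserts per virus each of 250, 2,500 and 25,000 TCID50, corresponding to 0.001, 0.01 and 0.1, and overlay each virus's curves to look for flattening. A lag limited to higher doses calls for testing his isolate beside an independently made, sequence-matched stock, in triplicate at 0.001 and the affected dose. He should anchor his ranking at 0.001 and complete that check before blaming the strain or discarding the stock.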